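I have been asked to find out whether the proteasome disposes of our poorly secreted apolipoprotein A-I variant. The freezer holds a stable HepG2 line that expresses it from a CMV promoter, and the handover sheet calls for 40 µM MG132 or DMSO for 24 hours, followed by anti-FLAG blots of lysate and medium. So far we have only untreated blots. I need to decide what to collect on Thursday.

Each band reflects synthesis as well as removal, and CMV does not protect the transcript from MG132. After a long, high dose, mRNA can fall and protein can drop severalfold in both cells and medium. The evidence is narrow, so I will check our line. I will pilot 1–10 µM for 2–8 hours and run qPCR on every blotted condition, with DNase and controls lacking reverse transcriptase. If transcript and protein both fall, the blot cannot answer the question, and I will measure turnover with a short chase.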